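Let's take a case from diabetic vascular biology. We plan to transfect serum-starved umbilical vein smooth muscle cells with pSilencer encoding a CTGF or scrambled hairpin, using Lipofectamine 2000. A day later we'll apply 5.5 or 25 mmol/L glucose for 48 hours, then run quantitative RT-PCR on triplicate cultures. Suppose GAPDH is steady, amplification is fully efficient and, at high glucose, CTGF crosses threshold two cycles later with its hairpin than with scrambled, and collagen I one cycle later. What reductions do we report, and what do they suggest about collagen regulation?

I'll work from the cycle shifts back to the cells. With full efficiency and steady GAPDH, each extra cycle means half as much starting template. Two cycles leaves a quarter of the CTGF message, and one leaves half of the collagen I message. Losses during extraction and reverse transcription should be similar between groups and largely corrected by GAPDH.

The RNA comes from every cell, including those that never took up plasmid. Primary smooth muscle cells often transfect poorly, and direct silencing alone would need at least three quarters of the CTGF-producing population to be reached. That is high for this method, so I would check delivery with a fluorescent reporter. However, untransfected cells dilute a knockdown rather than create one, so the measured figure remains the culture average and needs no correction.

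Could collagen fall for another reason? Lipid and plasmid stress are shared with the scrambled control, so they should largely cancel. A sequence-specific off-target effect would not, but it would have to halve collagen message by itself. That is possible, though less likely than the established role of CTGF in promoting matrix expression. A second hairpin would settle most of that doubt.

Finally, the measurement stops at RNA. Collagen still has to be translated, secreted and deposited, so I can't assign the same percentage to protein.

I would report about 75% less CTGF mRNA and 50% less collagen I mRNA, relative to scrambled hairpin at 25 mmol/L glucose. This suggests that CTGF supports collagen I expression under high glucose. The remaining half could reflect residual CTGF or other pathways. To say that CTGF mediates the glucose-induced rise specifically, I would use your 5.5 mmol/L groups to show that glucose raises both transcripts and that knockdown blunts the collagen increase.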